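A drugged juvenile liver fluke can lie motionless for three days and still stain as alive. Stopping movement is easier than killing, so counts of still parasites exaggerate a compound's lethality unless a separate viability test backs them up.

Clear zones on milk agar similarly exaggerate how many Pseudomonas colonies digest protein for themselves. Some make the clearing enzyme but borrow a second, essential one from neighbours. Each assay stops short of the outcome claimed.

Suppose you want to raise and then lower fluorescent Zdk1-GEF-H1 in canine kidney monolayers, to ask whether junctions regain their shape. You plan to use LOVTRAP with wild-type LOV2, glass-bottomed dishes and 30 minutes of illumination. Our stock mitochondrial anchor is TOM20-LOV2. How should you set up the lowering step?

Release and LOV2 reversion, like stillness and clearing, leave the final requirement untested. Cargo that never rebinds could make junction changes look permanent. In human cells, the stock anchor recaptures this cargo poorly, probably through aggregation. Suspect as much in canine cells, and proceed as follows.

1. Pilot the full exposure and about 30 minutes of darkness, checking that cargo returns to mitochondria.
2. Unless recapture is complete, insert moxBFP flanked by coiled-coil linkers between TOM20 and LOV2.
3. Record at least double the cells needed, as only about half of human cells recover even then.
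4. Score junctions only where cargo is recaptured, and report exclusions.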